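Assigning a mixed total to one component exaggerates that component.

Seaweed alginate is often estimated by weighing what calcium precipitates from an extract. After mild extraction, the pellet contains plenty of other material, including other polysaccharides, so the apparent yield is much too high.

Polymer grafted onto cellulose is estimated from an infrared band. Unattached crosslinked particles survive washing and absorb there too, inflating the result. In both cases, unwanted material accompanies the target through preparation and gets counted with it.

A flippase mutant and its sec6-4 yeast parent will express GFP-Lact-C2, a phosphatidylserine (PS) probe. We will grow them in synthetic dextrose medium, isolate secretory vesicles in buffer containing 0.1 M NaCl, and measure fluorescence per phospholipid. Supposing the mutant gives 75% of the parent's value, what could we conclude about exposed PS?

This percentage also compares undivided totals, in which extra contributions can mask a loss.

| Total | Target | Extra |
|---|---|---|
| Pellet weight | Alginate | Other solids |
| Infrared band | Grafted polymer | Trapped particles |
| Fluorescence | Exposed PS | Background of unknown origin |

Concluding that three-quarters remains would be too generous. The PS-independent background varies with medium, provisionally reaching two-thirds of the parent's signal in synthetic medium. At that level, only a quarter remains.

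Unlike the particles, it cannot simply be filtered away. Prepare vesicles from probe-expressing, PS-free sec6-4 cho1Δ alongside, using identical medium with 1 mM ethanolamine for all strains. Base the conclusion on (mutant − cho1Δ)/(parent − cho1Δ).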